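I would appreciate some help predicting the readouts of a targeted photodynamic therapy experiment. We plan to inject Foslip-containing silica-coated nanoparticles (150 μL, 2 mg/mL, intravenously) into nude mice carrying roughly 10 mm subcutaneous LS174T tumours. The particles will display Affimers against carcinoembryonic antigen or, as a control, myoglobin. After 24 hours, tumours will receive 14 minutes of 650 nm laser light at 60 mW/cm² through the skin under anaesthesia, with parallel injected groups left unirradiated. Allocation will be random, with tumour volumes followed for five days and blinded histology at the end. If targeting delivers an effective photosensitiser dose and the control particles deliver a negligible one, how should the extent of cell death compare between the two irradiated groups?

The irradiance is the first thing to check, because a laser can kill tumour cells by heating as well as by photochemistry. Here, 60 mW/cm² for 840 seconds delivers about 50 J/cm². That rate is well below the roughly 150 to 200 mW/cm² at which heating usually becomes a concern, and unpigmented tissue absorbs 650 nm light weakly. I would expect a few degrees of warming at most, too little to kill cells in 14 minutes. Both irradiated groups also receive the same light, and silica particles carrying this much dye are not effective heaters, so heat would not create a difference between them.

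The tumours targeted through carcinoembryonic antigen should therefore show substantially more cell death, as excited mTHPC generates singlet oxygen that damages tumour cells and their vessels. Expect larger necrotic areas, probably greatest towards the illuminated surface, with slowed growth or shrinkage over five days. The irradiated myoglobin-Affimer tumours should resemble the unirradiated groups, continuing to grow and showing only the background necrosis usual at this size.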